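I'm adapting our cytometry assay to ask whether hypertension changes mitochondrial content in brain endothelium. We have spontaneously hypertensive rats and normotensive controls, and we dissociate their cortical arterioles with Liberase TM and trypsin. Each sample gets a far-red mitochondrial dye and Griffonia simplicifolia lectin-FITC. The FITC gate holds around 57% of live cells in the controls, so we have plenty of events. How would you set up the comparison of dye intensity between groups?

Digesting arterioles releases muscle alongside endothelium, and in rat brain preparations made with your enzymes, this lectin tags the muscle. CD31-positive cells remain unstained, contrary to expectations from mouse brain. Your gate therefore probably reports smooth muscle mitochondria.

Add anti-CD31-PE and a separately coloured anti-CD11b, then compare dye intensity in live, single, CD31-positive, CD11b-negative cells. Treat the FITC population as presumptive smooth muscle. Reports from other groups are inconsistent, and hypertension could alter binding, so plot lectin against CD31 in both strains. Considerable double staining means lectin alone cannot identify muscle.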